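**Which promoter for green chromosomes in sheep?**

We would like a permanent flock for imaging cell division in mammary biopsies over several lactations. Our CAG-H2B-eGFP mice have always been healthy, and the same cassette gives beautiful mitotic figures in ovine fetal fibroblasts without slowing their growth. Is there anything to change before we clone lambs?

**Best answer:** I would lower the expression. Although mice tolerate that cassette, pigs carrying it can suffer disabling nerve degeneration at three to five months, after looking fine as cells and newborns. Histone fusion overload is the leading suspect.

Place IRES-H2B-eGFP, without a promoter, between the stop codon and native polyadenylation signal of one ACTB allele. In pigs, this yields healthy breeders with easily imaged nuclei about half as bright. Applying it to sheep is an extrapolation, so check mammary fluorescence and follow gait into adulthood before enlarging the flock.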